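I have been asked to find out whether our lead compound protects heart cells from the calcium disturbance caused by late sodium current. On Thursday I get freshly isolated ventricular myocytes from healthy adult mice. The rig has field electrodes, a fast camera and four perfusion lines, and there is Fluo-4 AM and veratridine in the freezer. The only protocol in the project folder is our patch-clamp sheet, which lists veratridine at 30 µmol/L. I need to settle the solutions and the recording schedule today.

The veratridine dose matters most, and I should start near 20 nmol/L. The patch sheet applies to cells whose voltage is fixed and whose sodium is dialyzed. Mine will be intact and beating, so a few persistently open channels can prolong depolarization and add sodium on every beat. Sodium/calcium exchange then favors calcium loading. Borrowing the patch dose could overshoot a hundredfold or more and leave hypercontracted cells that nothing can rescue.

1. I will load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, pace at 1 Hz about 10% above threshold, and image in dim light at 20 Hz or faster. Only stable cells without unpaced events qualify.
2. I will pilot 20 nmol/L, expecting extra transients within minutes. I will go lower if cells head toward hypercontracture, or slightly higher if they stay regular, until events persist and cells survive the whole protocol. The evidence for that starting dose is thin, so the pilot is my check.
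3. Each cell will go through baseline, veratridine, veratridine plus compound, and veratridine alone again, with more than two minutes per treatment.
4. I will record the final 50 seconds of each continuously, log the stimuli, and count peaks that match no stimulus. Averaging transients could hide them.
5. Using the same cells for both means, I will calculate suppression as 1 − (mean count with veratridine plus compound)/(mean count with veratridine alone). Rescue may be partial. Events should return when the compound leaves, or I cannot dismiss rundown.
6. I will confirm that 10 µmol/L ranolazine reduces events, and test our compound alone on normal transients.

Even clean suppression will not establish selective late current block. For that claim I would need separate measurements of late current, peak current and sodium/calcium exchange.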